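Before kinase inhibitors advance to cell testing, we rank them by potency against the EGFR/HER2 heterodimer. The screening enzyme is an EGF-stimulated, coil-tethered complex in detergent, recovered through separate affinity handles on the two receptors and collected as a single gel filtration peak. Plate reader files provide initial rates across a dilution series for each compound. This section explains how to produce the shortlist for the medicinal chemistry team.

The usual approach is to normalize each series to vehicle and fit an IC50, but this credits all inhibition to the heterodimer. EGFR homodimers can remain after this purification, potentially at around one per heterodimer, so a compound could rank highly by inhibiting the wrong complex. Support for that proportion is sparse, and every enzyme lot needs checking.

1. Quantify the lot's EGFR:HER2 molar ratio, R, by calibrated fluorescence or quantitative mass spectrometry. For a mixture of just these dimers, f = 2/(R + 1) gives the heterodimer fraction. Every corrected curve depends on this number, so also check it across the peak.

2. Corroborate the mixture, because a ratio cannot identify species. Use distinct fluorescent tags to follow pairing by gel filtration, with and without EGF and tether. Ready self-association with tether-dependent heterodimerization is a warning. Estimate abundance from cryo-EM before pruning classes, distinguishing leaning heterodimers from upright homodimers.

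3. Repeat every dilution series on EGFR homodimers in matched conditions, since their sensitivity varies between compounds.

4. At each concentration c, calculate k_het(c) = [k_lot(c) − (1 − f) × k_homo(c)]/f. Use absolute rates per dimer, because percentages hide differences in turnover. Only then normalize and fit, carrying through the uncertainty in f. This untested correction assumes independent species and a composition unchanged by the compound.

5. Retest the leaders on complexes with a flexible linker replacing EGFR's dimerization arm (precursor residues 266–281). This disfavors homodimers while retaining HER2 engagement and phosphorylation, so agreement supports the ranking. Use the HER2 arm replacement (270–285) as a negative control. Verify both compositions, as these variants are unproven screening reagents.

6. Shortlist by corrected potency, treating unresolved differences as ties. Without f, report only potency against the preparation, with the homodimer contribution unknown. Cell testing remains necessary because tethered complexes may respond differently from transient cellular pairs.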